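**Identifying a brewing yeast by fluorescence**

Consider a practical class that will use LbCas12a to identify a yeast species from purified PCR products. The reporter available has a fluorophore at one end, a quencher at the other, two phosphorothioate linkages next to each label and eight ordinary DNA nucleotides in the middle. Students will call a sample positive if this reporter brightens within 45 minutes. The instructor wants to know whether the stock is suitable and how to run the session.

Choose a strand's chemistry by asking what the strand must do. If it must remain whole around activated LbCas12a, as a non-cleavable control must, phosphorothioate is inadequate. The enzyme cuts short reporters fully modified with either phosphorothioate or 2′-O-methyl, whereas locked nucleic acid at every position protects them completely. Experience with these chemistries varies by laboratory, so such a control is verified alongside plain DNA, with target present and absent.

Here, however, a positive result is the brightening of the reporter. This strand is meant to be cut, and its DNA center gives the enzyme a suitable substrate. A break anywhere between the labels separates fluorophore from quencher, so it makes no difference whether the modified ends also get cut. Complete protection would abolish the signal.

The ordinary procedure therefore applies.

1. Combine LbCas12a and the species-specific crRNA in reaction buffer, allowing for final concentrations of 50 nM each. Leave them for about 15 minutes to form the complex.
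2. Add the stock reporter for a final concentration of 500 nM, and dispense equal volumes into a black plate.
3. Assign wells to the unknowns, a known positive amplicon, a PCR from another yeast and a no-template PCR. These controls show that the mixture works and establish its background.
4. Add the samples last, so that the reactions start at nearly the same time, and seal the plate.
5. Record fluorescence every minute for 45 minutes at 37 °C, using the same gain throughout.
6. Confirm that the positive control rises and both negatives stay low. Score an unknown as positive when its curve climbs clearly above the negatives.

The instructor should run the class with the reporter already in stock.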